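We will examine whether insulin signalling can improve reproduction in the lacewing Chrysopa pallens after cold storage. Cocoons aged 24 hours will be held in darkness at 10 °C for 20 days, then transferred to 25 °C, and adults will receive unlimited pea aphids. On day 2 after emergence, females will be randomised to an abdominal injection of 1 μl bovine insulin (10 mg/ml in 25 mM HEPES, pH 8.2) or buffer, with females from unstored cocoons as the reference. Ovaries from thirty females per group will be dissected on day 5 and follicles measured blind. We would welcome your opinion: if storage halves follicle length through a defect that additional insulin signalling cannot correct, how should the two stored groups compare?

Insulin injection comes from mammalian work, and it relies on the hormone staying soluble, reaching its targets and fitting the recipient's receptor. Those conditions are reasonable in your lacewings. Your HEPES formulation is a standard one for bovine insulin, haemolymph bathes the fat body and ovaries, and insect insulin receptors are conserved enough that bovine insulin commonly activates them. Under your supposition, however, that activation cannot repair what limits the follicles.

Could the injection restore growth by another route? The protein is the one ingredient that buffer doesn't match, and it could serve as food. Yet restoring a halved length means roughly an eightfold increase in follicle volume if shape is preserved, across many follicles. Ten micrograms is roughly the protein in one egg, or less, and is tiny beside what a female gets from unlimited aphids. It could not support a rescue of that size.

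The wound and the microlitre of mildly alkaline buffer are a real disturbance to an insect this small, but they are more likely to slow the ovaries slightly than to stimulate them. Both stored groups receive them, so they should not create a difference between those groups. They could slightly widen the gap from the unstored females if those are left uninjected.

You should therefore see similar follicle lengths in the insulin and buffer groups on day 5, both about half those of the unstored reference. A clear recovery with insulin over buffer would count against your supposition and point to a hormonal effect, although it would not by itself show that storage had damaged insulin signalling.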